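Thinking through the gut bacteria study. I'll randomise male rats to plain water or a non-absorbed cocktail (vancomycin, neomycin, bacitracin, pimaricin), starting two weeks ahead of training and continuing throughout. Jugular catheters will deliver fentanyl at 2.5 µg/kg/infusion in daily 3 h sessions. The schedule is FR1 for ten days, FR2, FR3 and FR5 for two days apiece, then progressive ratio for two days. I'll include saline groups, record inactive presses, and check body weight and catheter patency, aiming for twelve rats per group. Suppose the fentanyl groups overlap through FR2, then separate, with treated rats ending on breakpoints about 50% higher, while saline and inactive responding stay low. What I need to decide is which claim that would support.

The groups separate when the work requirement rises, but that is also later in the experiment, so elapsed time deserves consideration. Both groups share the same schedule, which means that tolerance common to both cannot create the gap. A time-based explanation needs a treatment-specific change that stays hidden for twelve sessions and then becomes substantial within the next few.

That is possible but not especially likely. By FR3 the rats have had about 26 days of antibiotics, whereas most bacterial depletion occurs within the first week or so. Diverging tolerance should also appear as gradually diverging intake at FR1 and FR2, where compensation is cheap. Overlap at low cost followed by separation at high cost is instead what a difference in willingness to work predicts. A brief return to FR1 afterwards would check this, with the groups expected to converge again.

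General hyperactivity is another candidate, but enough to raise breakpoints by half should also show in inactive or saline responding. Those stay low, and the weight and patency checks cover major differences in nutritional state or drug delivery.

The result would support the claim that this oral antibiotic treatment increases male rats' motivation to work for fentanyl at 2.5 µg/kg/infusion, without detectably changing acquisition or low-effort intake. Because the drugs are poorly absorbed, disruption of the gut microbiota is the likeliest cause. Identifying the responsible organisms or metabolites, or showing that the effect is specific to fentanyl among rewards, would take further experiments.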